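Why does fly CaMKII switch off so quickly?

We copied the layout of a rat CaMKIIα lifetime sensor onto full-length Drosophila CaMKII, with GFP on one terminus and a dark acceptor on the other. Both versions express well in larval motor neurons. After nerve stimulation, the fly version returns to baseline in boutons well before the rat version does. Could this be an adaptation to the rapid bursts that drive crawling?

Calling it an adaptation now could credit evolution with something your tags did. A layout that suits rat α may disrupt another CaMKII's holoenzyme, and subunits without neighbours miss the phosphorylation that prolongs activity. Mammalian β appears to assemble poorly with such tags, although that evidence comes from lysate and does not settle the fly case.

Express each sensor, and singly GFP-tagged versions of both kinases, separately in HEK293 cells for two days. Sonicate in buffered saline, ultracentrifuge, and pass the supernatants over Superose 6, reading fluorescence at 507 nm with 475 nm excitation. Substantial peak area eluting after the matching reference indicates incomplete assembly, provided a denaturing gel shows no cleavage.

In boutons, compare the fly sensor with its T287A autophosphorylation mutant. Similar decays suggest that it lacks sustained activity. If sizing is abnormal, try new linkers or extra untagged subunits, then repeat the column and imaging. Native fly subunits may already provide some rescue, so you need both. Adaptation becomes worth discussing if the gap persists between properly assembled sensors.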